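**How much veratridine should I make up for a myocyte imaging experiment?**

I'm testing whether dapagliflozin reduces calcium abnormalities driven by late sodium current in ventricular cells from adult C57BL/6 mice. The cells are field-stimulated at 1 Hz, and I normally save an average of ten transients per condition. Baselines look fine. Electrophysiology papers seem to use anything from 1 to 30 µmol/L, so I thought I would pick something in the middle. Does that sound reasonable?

**Best answer:** Go much lower, to around 20 nmol/L. It sounds inactive, but paced mouse cells can start firing between stimuli within minutes. Your range invites permanent calcium overload, which would hide any benefit of dapagliflozin. Unlike a clamped, dialyzed cell, yours can build up sodium on every beat, and the exchanger probably turns that into excess stored calcium.

Also, stop averaging, because it conceals the events you need. Save continuous traces at 20 Hz or faster with stimulus timestamps, and count the off-stimulus peaks. Tune the dose against that count, nudging it up if the rhythm stays clean and backing off if cells begin balling up. There isn't much evidence behind the exact number, so confirm that your cells keep misfiring and survive a complete run.

After baseline, give the same cell veratridine, then both drugs, then veratridine only, each for over two minutes. Score the last 50 seconds. Suppression is 1 − (mean count with both)/(mean count with veratridine only). Look for events to return, and use 10 µmol/L ranolazine as a positive control.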